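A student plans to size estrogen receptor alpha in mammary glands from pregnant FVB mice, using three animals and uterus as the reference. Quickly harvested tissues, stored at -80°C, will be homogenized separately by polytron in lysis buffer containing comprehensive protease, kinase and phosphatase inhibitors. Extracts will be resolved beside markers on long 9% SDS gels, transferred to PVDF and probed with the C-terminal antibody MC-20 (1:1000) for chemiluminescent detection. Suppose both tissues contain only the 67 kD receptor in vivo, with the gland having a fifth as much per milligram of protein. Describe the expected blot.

SDS gels separate denatured proteins by size, and MC-20 detects receptor molecules that retain the C-terminus. Band position therefore reports the length of the receptor in the extract, while intensity roughly tracks its amount.

Proteases released during homogenization could, in principle, clip the receptor and leave a smaller C-terminal fragment resembling a mammary isoform. That would require appreciable cleavage between thawing and denaturation. Here the tissue is harvested quickly, kept at -80°C and disrupted directly in a comprehensive inhibitor mixture, so ordinary cold handling leaves little opportunity for it.

The blot should show one receptor band at about 67 kD, level across the uterus and mammary lanes from all three mice. On a long 9% gel, it will lie well resolved between the 50 and 75 kD positions. With equal protein loading and an unsaturated exposure, the mammary band will be roughly a fifth as intense as the uterine band and may need a longer exposure to show clearly. No smaller, gland-specific receptor band is expected.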